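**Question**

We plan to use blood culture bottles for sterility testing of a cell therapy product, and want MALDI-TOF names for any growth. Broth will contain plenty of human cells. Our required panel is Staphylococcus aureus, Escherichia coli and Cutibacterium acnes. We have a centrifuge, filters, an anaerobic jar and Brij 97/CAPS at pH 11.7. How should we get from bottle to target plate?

**Best answer**

Any direct route must get rid of one kind of cell while keeping another. Separations are seldom that selective, and the hardiest components can make a lossy one look sound. When yeast granules are spun out of broken cells, for example, standard markers stay put while a protein visible in foci beforehand can go missing, probably because it lets go during lysis.

Your hardy markers would be S. aureus and E. coli. Validate on those alone and you might approve a method that never names your third organism.

In blood cultures, two minutes in your buffer followed by filtration can defeat identification of C. acnes, thick wall and all, and often Neisseria meningitidis. Lysis and loss through the filter is the reported reason. Reports are mixed and your product isn't blood, so treat this as a suspicion to test.

Seed product-containing bottles with each panel species and compare direct results with colonies. Use 1 mL of broth to 0.5 mL of buffer, wait two minutes, filter and wash three times. Adopt that route only for species that pass. Detergent-free centrifugation would need its own validation, so for now identify C. acnes from anaerobic subculture of untreated broth.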